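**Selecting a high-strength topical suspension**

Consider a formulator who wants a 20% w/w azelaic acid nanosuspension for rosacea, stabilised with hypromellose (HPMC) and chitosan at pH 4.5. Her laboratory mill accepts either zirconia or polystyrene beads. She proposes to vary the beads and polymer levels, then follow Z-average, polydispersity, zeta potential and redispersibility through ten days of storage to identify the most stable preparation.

Examine every candidate by optical microscopy before calling any of them stable. Redisperse it, seal a thin, undiluted film on a slide, and search at 200× and 500×. Do this after milling and again after ten days in closed vials at room temperature and 40 °C. Images of unmilled and fresh suspension help separate residual crystals from new growth.

The proposed measurements cannot replace this step, since all can remain acceptable as needles form. Light scattering chiefly describes the dominant nanoparticles. Preparations below approximately 400 nm generally contain needles immediately, and heat during storage spreads the failure to coarser ones.

Choose 0.45–0.55 mm polystyrene beads and mill for 240 minutes at 4000 rpm, cooling throughout. The particles will be larger and less uniform, sometimes near 1 µm, but needles stay away for ten days at room temperature. Use 3.0% HPMC and 0.3% chitosan, because 0.1% chitosan can fail at 40 °C at this loading. Extra HPMC does not rescue zirconia milling here.

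Reject every preparation with needles longer than 2 µm. Rank the others by size drift and redispersibility, and continue microscopy through longer storage.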